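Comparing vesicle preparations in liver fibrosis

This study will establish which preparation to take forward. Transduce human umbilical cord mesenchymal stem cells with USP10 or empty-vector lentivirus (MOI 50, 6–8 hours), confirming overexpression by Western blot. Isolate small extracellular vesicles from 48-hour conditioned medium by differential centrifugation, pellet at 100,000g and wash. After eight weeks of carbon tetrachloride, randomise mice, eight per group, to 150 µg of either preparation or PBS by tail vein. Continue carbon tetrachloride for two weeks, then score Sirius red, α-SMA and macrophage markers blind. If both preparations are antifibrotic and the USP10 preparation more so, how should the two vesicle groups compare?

My first question is whether anything besides USP10 separates the two preparations. Both come from lentivirus-transduced cells, undergo the same isolation and are dosed equally, so transduction effects and co-pelleted medium protein should be largely shared.

I do wonder whether USP10 overexpression could alter the vesicle surface, changing organ distribution or macrophage uptake. However, intravenous vesicles already go heavily to the liver and its macrophages through fairly general clearance mechanisms. USP10 is an intracellular deubiquitinase, and I see no particular reason for it to shift that delivery enough to explain or reverse a clear difference in fibrosis. Even if better uptake contributed, it would be a real advantage of that preparation. It would matter for a claim that transferred USP10 causes the benefit, but the decision here is which preparation works better.

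I'd therefore expect the USP10 group to have less Sirius red area, less α-SMA and generally lower inflammatory macrophage markers than the empty-vector group, with both improved over PBS. Repair-associated macrophage markers may rise, and some fibrosis should remain because carbon tetrachloride continues. That ordering would support taking the USP10 preparation forward.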